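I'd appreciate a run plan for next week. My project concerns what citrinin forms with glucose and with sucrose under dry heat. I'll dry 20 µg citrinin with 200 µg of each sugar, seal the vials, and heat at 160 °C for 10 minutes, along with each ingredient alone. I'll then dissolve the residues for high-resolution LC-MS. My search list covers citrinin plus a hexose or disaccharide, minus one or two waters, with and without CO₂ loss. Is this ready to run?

Your peaks will arise when citrinin reacts with the hot, dry sugar to give products small enough to analyze directly. The main ones have lost carbon dioxide as well as water, and your list already covers them.

Experiments like this go wrong when methyl glucoside is taken to show what starch would do, or when only the intact ester is sought. You are asking about glucose and sucrose themselves, so they are the right materials, and the design can stay as it is.

1. Heat the mixtures and single-ingredient vials as planned, then run them by reversed-phase LC with positive electrospray.
2. Extract m/z 351.1438, which you should expect to lead with either sugar. Extract 369.1544, 531.2072 and the rest of your list as well.
3. Retain peaks within 5 ppm that emerge earlier than citrinin, stand above twice the sugar-only signal, and are lacking in the citrinin-only vial.
4. Use the fragment at m/z 207.10 when assigning the 351 and 369 products.

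Go ahead next week, and report the products for each sugar by formula and retention time.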